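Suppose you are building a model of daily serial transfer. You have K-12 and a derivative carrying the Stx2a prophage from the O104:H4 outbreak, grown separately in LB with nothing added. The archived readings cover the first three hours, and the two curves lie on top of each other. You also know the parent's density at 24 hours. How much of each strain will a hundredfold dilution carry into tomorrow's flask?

Those early readings come from well-fed cells in which the prophage is mostly quiet. They cannot tell you what happens when growth stops. Around that transition, this lysogen can lose most of its turbidity, apparently because the prophage induces unprompted. So give your model a peak followed by a fall, and transfer only about 10-30% as many OD units as for the parent. Equal plateaus would put you out by three- to tenfold.

How would you check? Ask for complete 24-hour curves and compute one minus final over peak. Ask for viable counts too, since only living cells found the next culture, and for colony PCR to see whether they keep the prophage. Then, in each medium, obtain phage Ct minus chromosomal Ct for the exponential starter and the final whole culture. Subtract the starter value from the final value to get ΔΔCt. If 2^(−ΔΔCt) is large while OD falls, induction is supported.

The evidence here is narrow, so remeasure if the host, aeration or phage changes. Another Stx2a phage, 933W, can give no detectable release without induction.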